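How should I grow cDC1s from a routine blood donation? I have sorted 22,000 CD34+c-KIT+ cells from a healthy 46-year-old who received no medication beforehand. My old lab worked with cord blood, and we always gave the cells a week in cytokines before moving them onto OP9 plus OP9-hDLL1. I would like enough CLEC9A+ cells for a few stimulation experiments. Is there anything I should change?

Best answer: Yes, drop the cytokine-only week and swap out the parental OP9. Progenitors from unmobilized adults may not multiply without feeders, and they do badly on OP9 lines alone. Put 1,000 straight into each round-bottom well, with FLT3L-based cytokines, on 2,250 irradiated human marrow mesenchymal stromal cells plus 750 irradiated OP9-hDLL1, seeded the previous day. In two to three weeks, expect around 100-fold growth, some ten times the OP9 mixture's yield, with proportionally more cDC1-like cells. Experience elsewhere is mixed, so try both feeder mixtures in a few wells and count your CLEC9A+ cells.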